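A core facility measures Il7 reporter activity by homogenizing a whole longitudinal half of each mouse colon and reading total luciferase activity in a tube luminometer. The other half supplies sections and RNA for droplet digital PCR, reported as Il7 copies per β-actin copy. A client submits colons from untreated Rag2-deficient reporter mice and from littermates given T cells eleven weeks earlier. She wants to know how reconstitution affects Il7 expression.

**Question 1. Must the two instruments report changes in the same direction?**

No. Like a camera viewing an intact organ, the luminometer adds up all the producers in the sample:

Total light ≈ constant × producer number × promoter activity per producer.

Digital PCR counts molecules, but dividing by β-actin makes the result relative:

Normalized mRNA ≈ producer fraction × transcripts per producer ÷ mean reference transcripts per cell.

Epithelium makes Il7 and supplies much of the colon's RNA. Losing it cuts total light, but removes target and reference copies together and leaves their ratio little changed.

**Question 2. What should the client expect?**

She should predict cell number and expression separately. In mice without T cells, unused IL-7 drives epithelial hyperplasia. Transferred cells consume IL-7 and reverse this growth by about eight to twelve weeks, so she should expect clearly less light. Consumption also appears to release Il7 from repression through the IL-7 receptor, so the copy ratio may rise modestly. Laboratories have obtained mixed results, and she should test both predictions in her colony.

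**Question 3. How can she test them?**

1. She should measure crypt height, producers per crypt and the Ki67-positive fraction, and look for colitis, which adds leukocyte RNA.
2. She should divide the fold change in total light by the fold change in producer number. The quotient should move with the digital PCR ratio.
3. She should add Rag-deficient hosts lacking the IL-7 receptor. These should lack hyperplasia, start with higher Il7 mRNA and remain unchanged by transfer.
4. She should transfer receptor-deficient T cells and verify engraftment. Hyperplasia should persist.
5. She should examine Rag-deficient mice carrying only naive T cells of irrelevant specificity. Resemblance to reconstituted mice argues against inflammatory induction.
6. Before claiming increased transcription per cell, she should measure nascent RNA in sorted producers.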